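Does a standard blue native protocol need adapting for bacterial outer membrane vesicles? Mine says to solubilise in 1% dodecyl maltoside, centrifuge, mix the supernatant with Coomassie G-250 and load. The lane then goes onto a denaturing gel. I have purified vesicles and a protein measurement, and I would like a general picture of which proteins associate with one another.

I would add a wash between the spin and the dye. You will identify partners by spots that line up vertically, and vesicle extracts can streak so badly that even plentiful complexes go unnoticed. Excess lipid is the suspected reason. Once detergent has dissolved it, further centrifugation or desalting is unlikely to help.

Working in the cold, mix one volume of extract with about nine volumes of native sample buffer containing 0.5% dodecyl maltoside. Bring it back to one volume in a 100 kDa regenerated cellulose concentrator, starting with short spins at 3,000 × g and mixing gently between them. Avoid tighter membranes, which accumulate the roughly 70 kDa detergent micelles. You can repeat the wash with 0.1% detergent. Assay the protein again, and add G-250 at the last moment to a quarter of the detergent concentration.

Support for this is qualitative and comes from a narrow range of bacteria. Compare equal protein after zero, one and two washes, and adopt the fewest that give compact spots. Also check that your proteins have not escaped into the filtrate.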